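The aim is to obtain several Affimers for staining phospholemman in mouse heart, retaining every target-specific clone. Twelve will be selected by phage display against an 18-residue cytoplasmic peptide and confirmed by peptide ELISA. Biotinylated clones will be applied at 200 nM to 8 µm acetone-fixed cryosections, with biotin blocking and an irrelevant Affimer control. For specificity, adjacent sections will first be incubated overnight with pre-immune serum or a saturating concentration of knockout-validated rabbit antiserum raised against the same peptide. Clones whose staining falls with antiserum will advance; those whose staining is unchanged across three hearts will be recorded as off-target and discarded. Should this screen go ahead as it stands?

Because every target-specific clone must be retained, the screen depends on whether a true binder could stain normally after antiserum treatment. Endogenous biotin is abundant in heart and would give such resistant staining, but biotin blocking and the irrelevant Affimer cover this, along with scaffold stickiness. The harder question is whether antiserum against the peptide must cover all of it. A linear epitope can be only seven or eight residues long, so 18 residues have room for two. The rabbit's response may concentrate on whichever stretch is most immunogenic, whereas phage selection does not depend on immunogenicity and could yield a small binder to the remainder.

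None of the controls excludes this. Saturation fills the sites that the antibodies recognise but cannot supply a missing specificity. Knockout validation shows that those sites belong to phospholemman, without showing how much of the tail they span. A clone binding beside the antibodies could therefore stain unchanged in all three hearts, exactly as an off-target clone would, and peptide ELISA cannot say which is happening in tissue.

The screen should proceed only with the discard rule changed. Clones whose staining falls can advance, while unchanged clones should be held as unresolved and compared on wild-type and phospholemman-knockout sections processed together. Only staining that persists in the knockout justifies rejection. How many of the twelve will bind an uncovered site is unknown, but losing even one would defeat the aim.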